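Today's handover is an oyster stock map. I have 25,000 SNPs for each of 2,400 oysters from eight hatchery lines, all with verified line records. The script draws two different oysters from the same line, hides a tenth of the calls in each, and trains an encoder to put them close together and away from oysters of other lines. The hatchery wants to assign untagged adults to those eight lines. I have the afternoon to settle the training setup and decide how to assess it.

I'll keep pairing different oysters from the same line and train with the existing light masking. The pairing supplies the variation this encoder needs to tolerate.

Masking becomes a concern when both members of a positive pair are made from one individual's genotypes. All the calls visible in both then agree exactly, so the network may get by on a personal fingerprint. I would bring in heavy, unflagged allele flipping for that design. My pairs already disagree at many visible markers, with nothing to announce where, because they come from separate animals. Matching identical calls from a single oyster cannot solve this task. Masking only has to provide some practice with incomplete data.

That leaves ordinary supervised validation. I'll hold out whole families within each line, balance the lines in each batch, and run a few seeds. Each held-out oyster will get the majority label of its three nearest training neighbors. I'll inspect the confusion table for lines that get mixed up and check that low call rates don't shift placement before assigning the untagged adults.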